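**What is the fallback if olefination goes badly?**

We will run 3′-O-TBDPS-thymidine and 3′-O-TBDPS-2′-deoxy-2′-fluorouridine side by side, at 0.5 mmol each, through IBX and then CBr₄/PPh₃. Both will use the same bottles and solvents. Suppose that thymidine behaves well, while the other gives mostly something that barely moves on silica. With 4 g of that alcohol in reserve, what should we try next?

**Best answer**

Stale or damp reagents would be the first suspect, but a successful thymidine run from the same bottles would clear them.

That leaves a structural difference between two substrates passing through the same reactive stage. When one member of a series can curl up and trap its own intermediate, pushing the following reaction harder seldom helps, because the material has already gone elsewhere.

For your pair, the proposal is that the 2′-fluorine shifts the sugar towards C3′-endo and allows uracil to intercept the aldehyde. The polar product's structure is unknown, but neither heat nor time converts it, and an optimization campaign could easily eat your reserve.

Change the substrate by benzoylating N3, which makes this sequence work at about 50–55%. Your free 5′-hydroxyl would also be acylated, so dimethoxytritylate it first. Next give it benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours. Detritylate for an hour in 3% trichloroacetic acid with triethylsilane (3 equivalents), purify, and rerun your original conditions. If polar material still dominates, check that the benzoyl survived before changing anything else.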